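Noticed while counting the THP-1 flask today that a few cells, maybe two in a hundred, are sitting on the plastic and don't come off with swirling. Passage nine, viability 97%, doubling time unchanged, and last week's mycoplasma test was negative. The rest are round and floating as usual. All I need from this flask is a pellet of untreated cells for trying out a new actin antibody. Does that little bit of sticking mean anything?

No, that's normal for THP-1. A few cells often stick to the plastic in a healthy culture, and with your viability, steady growth and negative mycoplasma test, there's nothing to chase. It won't affect an actin antibody trial.

Go ahead and make the pellet:

1. Pipette off the floating cells and leave the stuck ones behind. Two to five million will give plenty of lysate for several blots.
2. Spin at about 300 g for five minutes and wash twice in cold PBS to remove serum protein.
3. Remove all the liquid, then freeze the pellet at minus 80°C or lyse it on ice in about 100 to 200 µl of RIPA with protease inhibitors.

If the trial is a western, load about 2, 5 and 10 µg and look for a band near 42 kDa. Actin is abundant enough that heavier loading easily saturates the signal.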